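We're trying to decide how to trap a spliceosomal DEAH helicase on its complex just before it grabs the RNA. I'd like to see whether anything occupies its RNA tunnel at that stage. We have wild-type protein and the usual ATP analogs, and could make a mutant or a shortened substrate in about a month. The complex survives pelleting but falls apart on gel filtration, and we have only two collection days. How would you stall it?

I'd spend the month on the shortened substrate and use wild-type helicase. ATP analogs and ATPase mutants often still allow RNA binding, so they can stall too late.

1. Make two or three truncations of the 3′ overhang that the helicase loads onto, ending short of its tunnel.
2. Choose one that still assembles and recruits helicase but resists remodeling with ATP, using full-length RNA as the control.
3. Pellet through a sucrose cushion, resuspend gently and freeze. If occupancy is low, add a two- to fivefold helicase excess.
4. Collect on day one without analog, which can alter the tunnel, and use focused classification.

Spend day two on more particles or an ATP-depleted, full-length comparison, since truncation itself could explain an empty tunnel. That sample is also your fallback if truncation prevents docking.

Nucleotide added during assembly might survive pelleting and lodge in the vacant tunnel. If you see isolated, nucleotide-sized density there, fit that reagent first and check a sample depleted of it before proposing a mechanism.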